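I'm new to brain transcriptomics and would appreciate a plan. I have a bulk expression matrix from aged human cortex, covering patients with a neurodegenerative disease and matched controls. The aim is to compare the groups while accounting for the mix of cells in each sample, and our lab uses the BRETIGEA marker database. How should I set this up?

Adjust for neurons, astrocytes, oligodendrocytes, microglia and endothelium by default. The database also offers oligodendrocyte progenitors (OPCs), but those markers barely covary, making their score unreliable.

1. Measure median pairwise Pearson correlation within each type's top 100 markers. As informal benchmarks, expect about 0.1 for OPCs and 0.4–0.8 otherwise.
2. Randomly pick 50 of the best 500 markers (25 of 250 for OPCs), estimate abundance, and correlate results over 100 repeats.
3. Leave out whichever types combine low marker correlations with estimates that vary between repeats.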